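A treatment designed to remove one thing often takes exposed or weakly attached neighbors too.

Accutase, an enzyme mixture, releases macrophages from culture dishes. Used warm and for too long, it also reduces staining of their surface marker CD11b, probably by cleaving it. The marker then appears scarcer than it was in the dish.

EDTA speeds electron flow in cyanobacterial photosynthetic membranes by removing part of ATP synthase. It also detaches their light-gathering antennae, so in dim light much of the gain is hidden. Each treatment does its job while causing an underestimate.

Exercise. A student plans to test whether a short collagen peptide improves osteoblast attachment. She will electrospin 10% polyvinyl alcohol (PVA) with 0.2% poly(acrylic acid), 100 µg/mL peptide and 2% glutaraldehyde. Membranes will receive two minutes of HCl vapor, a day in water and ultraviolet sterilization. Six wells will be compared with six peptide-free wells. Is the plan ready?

Solution. Look for an unanchored component that passes through a removal step. The water is aimed at acid, as Accutase is at cell attachments and EDTA at ATP synthase. The bystander is the peptide, which curing leaves free to leach. Both groups will behave like plain PVA, giving a false negative.

Shortening the treatment helps with macrophages, but these membranes must stay wet throughout culture. Their remedy is an empirical one, with no known mechanism: strong base, given before any water or medium, retains the peptide without separate coupling.

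She should move the dry, cured membranes directly into 1 M NaOH (corrosive) for 12 hours at room temperature, then wash with medium until the pH equals that of fresh medium. Because alkali itself can alter adhesion, the peptide-free controls need this soak too.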